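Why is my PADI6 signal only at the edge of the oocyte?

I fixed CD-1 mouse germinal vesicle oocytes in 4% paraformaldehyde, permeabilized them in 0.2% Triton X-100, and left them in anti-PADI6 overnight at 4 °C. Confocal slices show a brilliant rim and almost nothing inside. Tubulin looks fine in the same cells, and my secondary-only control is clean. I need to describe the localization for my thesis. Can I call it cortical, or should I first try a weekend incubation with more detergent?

Try a much shorter incubation on fresh cells before calling it anything. In paraformaldehyde-fixed whole oocytes, overnight staining can give cytoplasmic lattice proteins, including PADI6 and MATER, a false cortical ring.

It looks as though the antibody could not get in, but the main factor is elapsed time. Extra detergent does not remove the ring, nor does running the overnight step warmer. Even a night in plain buffer before staining can produce it. Incompletely fixed protein probably moves, though that is unproven. Your tubulin is little reassurance because it is far less affected.

Do all of this in one day:

1. Fix freshly collected oocytes for 30 minutes in 4% paraformaldehyde.
2. Wash, then permeabilize for 30 minutes in 0.5% Triton X-100.
3. Wash three times, five minutes each, in PBS with 1% BSA and 0.5% normal serum. Skip any overnight block or storage.
4. Stain with primary for one hour at room temperature.
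5. Wash, stain with secondary for one hour at room temperature, wash again, and mount.

If you have to go home, finish the primary first and leave the cells in buffer at 4 °C until morning. Should a long primary be unavoidable, fixing in 10% neutral buffered formalin recovers some interior signal, but only some.

Next, draw intensity profiles across unsaturated equatorial slices. Divide the cortical mean by the interior mean, leaving out the nucleus. At your stage, that should come to about one. If a rim remains, verify it in paraffin sections or cryosections, where antibody meets the interior directly.

The evidence is limited and experience differs between labs, so treat one hour as a workable starting point and test the effect yourself. Split a collection, stain half at once, and give the rest the same stain after a night in buffer. A higher ratio in the delayed half points to an artifact.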